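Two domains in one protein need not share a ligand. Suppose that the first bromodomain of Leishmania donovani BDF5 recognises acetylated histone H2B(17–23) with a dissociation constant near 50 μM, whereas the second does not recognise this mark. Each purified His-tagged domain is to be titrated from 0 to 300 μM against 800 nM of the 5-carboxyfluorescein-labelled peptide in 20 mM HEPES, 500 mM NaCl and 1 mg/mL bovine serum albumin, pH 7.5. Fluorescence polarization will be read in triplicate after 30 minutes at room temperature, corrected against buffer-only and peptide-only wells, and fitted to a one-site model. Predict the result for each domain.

Fluorescence polarization reports how quickly a labelled molecule tumbles. A free seven-residue peptide rotates rapidly and gives a low reading, while the same peptide bound to a bromodomain of roughly 15 kDa rotates more slowly and gives a higher one. Because 800 nM peptide is far below the dissociation constant, binding barely depletes the protein, and the fraction of peptide bound is approximately [protein]/(Kd + [protein]).

For the first domain, that means about 17% bound at 10 μM, 50% at 50 μM, 67% at 100 μM and 86% at 300 μM.

At these protein concentrations, could the dye or peptide simply stick and imitate recognition? To produce a comparable curve, the sticking would itself need an affinity in the tens to low hundreds of micromolar. The 500 mM salt weakens electrostatic association, and albumin limits adsorption to surfaces, with any dye binding to albumin contributing to the baseline throughout. Weak residual sticking would give a shallow, nearly linear rise. The second domain also has the same tag and fold and meets the same probe at the same concentrations, so a general tendency to stick should show up there too. It is unlikely to alter the contrast between them.

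**The first domain should give a clear, concentration-dependent rise in polarization that bends towards a plateau and fits a Kd near 50 μM.** The curve will not quite saturate, so the upper limit will come from the fit. On a logarithmic concentration axis it will look like a sigmoid with its top unfinished.

**The second domain should stay near the peptide-only baseline**, with at most a slight upward drift at the highest concentrations. It will yield no meaningful Kd and should be reported as showing no detectable binding up to 300 μM.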